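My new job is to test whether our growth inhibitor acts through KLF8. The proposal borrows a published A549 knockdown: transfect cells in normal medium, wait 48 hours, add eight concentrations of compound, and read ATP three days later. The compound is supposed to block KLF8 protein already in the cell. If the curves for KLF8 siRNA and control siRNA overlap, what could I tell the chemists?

I'd be comparing "with" and "without", having only someone else's paper as grounds for the "with". Whenever the control already lacks the component, the two arms are effectively the same, and they will agree whatever that component can do. Overlapping curves would tempt me to report that the compound doesn't act on KLF8, and the chemists might abandon a useful series without its having been tested against the target.

In fact, untreated A549 is nearly devoid of KLF8 mRNA, at below one part per million. Any growth inhibition there probably has another route, which says little about cells that make KLF8. This doesn't prove the paper wrong, as stocks differ, but I can't build on it unchecked.

So I'll postpone the dose curves. First I'll pull vehicle and untreated samples from several unrelated RNA-seq studies, and shortlist lines with KLF8 consistently well above one part per million. Then I'll run those lines and our A549 through qPCR, reading raw Ct values against the housekeeping gene TBP. A lag of around five cycles or more will be my warning. I'll also check protein with an antibody validated on positive and negative lysates. The compound goes only into a line with convincing expression.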